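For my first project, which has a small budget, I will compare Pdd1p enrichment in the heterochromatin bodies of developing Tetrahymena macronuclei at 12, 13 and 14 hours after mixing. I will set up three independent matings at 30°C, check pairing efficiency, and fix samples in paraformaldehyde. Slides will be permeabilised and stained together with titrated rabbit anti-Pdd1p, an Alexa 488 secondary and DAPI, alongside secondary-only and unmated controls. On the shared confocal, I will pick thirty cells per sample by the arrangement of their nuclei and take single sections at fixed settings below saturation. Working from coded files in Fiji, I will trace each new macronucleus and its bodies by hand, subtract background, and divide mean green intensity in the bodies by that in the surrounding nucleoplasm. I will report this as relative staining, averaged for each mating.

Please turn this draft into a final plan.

Your draft already handles most of what could distort this comparison. Staining slides together and imaging below saturation at fixed settings limit technical variation, and dividing by nucleoplasm in the same nucleus cancels much of what remains. The secondary-only and unmated samples cover background, while averaging by mating gives you the right unit of replication.

Antibody may penetrate dense bodies less well than nucleoplasm, but you are reporting relative staining, so I see no reason to pay for a tagged strain. Single sections will graze some bodies and dim the smallest, and hand tracing favours bright ones. Coding keeps your expectations out of that tracing, and I doubt full stacks would repay the confocal time, though a modest rise in the ratio could partly reflect larger bodies. Matings are also imperfectly synchronous, but checking pairing and choosing cells by nuclear arrangement should exclude gross stragglers without selecting on the green signal.

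The risk I take more seriously is that Pdd1p is changing from a fairly diffuse distribution into distinct bodies at about this time. Some correctly staged cells, especially at 12 hours, may have nothing to trace. I cannot say how many, since timing varies between matings. Skipping them silently would compare the most advanced early cells with typical later ones and flatten the trend, while outlining faint speckles would produce ratios from noise.

Go ahead with the three matings, staining and imaging as written, adding a scoring rule that costs no materials. Before measuring, use a few coded images to fix what counts as a body, such as a discrete focus at least 0.5 µm across. Keep all thirty selected cells in the record, marking any without a qualifying focus as having no bodies in that section. For each mating and time, report the fraction of cells with bodies beside the mean staining ratio in those that have them.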